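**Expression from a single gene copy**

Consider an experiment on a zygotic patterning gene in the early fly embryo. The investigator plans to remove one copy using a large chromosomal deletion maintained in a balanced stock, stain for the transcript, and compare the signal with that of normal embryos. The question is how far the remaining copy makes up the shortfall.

One cross can mislead. With snail, deletion-bearing mothers give a one-copy to two-copy ratio about 0.25 above that from deletion-bearing fathers, so partial compensation can appear complete. The best bet is that the mother's genotype does this, and other genes deserve the same suspicion. Cross both ways, stain equally staged embryos together with controls, and divide each one-copy mean by the two-copy mean. When the directions conflict, give both. As a first try at the real value, take the paternal-deletion ratio, with mothers of the same genotype as the controls' mothers.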